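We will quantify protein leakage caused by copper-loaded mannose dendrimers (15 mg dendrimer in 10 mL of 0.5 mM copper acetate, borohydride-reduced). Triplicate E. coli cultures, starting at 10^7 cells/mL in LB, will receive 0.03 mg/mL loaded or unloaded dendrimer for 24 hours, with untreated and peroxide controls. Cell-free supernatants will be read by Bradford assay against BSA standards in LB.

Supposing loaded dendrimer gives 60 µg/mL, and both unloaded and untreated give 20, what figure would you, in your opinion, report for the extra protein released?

The first thing I would check is whether the treatment itself could produce the colour. Dendrimers can interact with Coomassie dye, but your unloaded material reads the same as untreated culture, so the scaffold contributes little at this dose. That leaves the copper. Your preparation contains 5 µmol per 15 mg of dendrimer, so 0.03 mg/mL delivers at most about 10 µM, or 0.6 µg/mL, before dilution into the reagent. Bradford does not depend on copper reduction, and that amount is very unlikely to mimic 40 µg/mL of protein. Residual borohydride will have decomposed long before the reading.

I would also ask whether the cells could supply that much protein. The inoculum holds only roughly 2 to 3 µg/mL, so immediate killing could not explain your result. However, E. coli in LB can exceed 10^9 cells/mL within 24 hours, representing a few hundred µg/mL of protein. An extra 40 is therefore plausible if the treated cultures grew substantially and then, or meanwhile, leaked or lysed. An endpoint cell density would help you interpret it, since the assay gives release per volume of culture.

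Finally, spent LB differs from the fresh LB in your standards. Its small peptides react weakly with Bradford reagent, though, and much of that background cancels between cultures. Differences in medium consumption might shift the result by a few µg/mL, but are unlikely to account for a threefold rise.

I would report 40 µg/mL of extra extracellular protein, as BSA equivalents, at 24 hours. That is 60 minus 20, against either the unloaded or the untreated control, and corresponds to three times the control level.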